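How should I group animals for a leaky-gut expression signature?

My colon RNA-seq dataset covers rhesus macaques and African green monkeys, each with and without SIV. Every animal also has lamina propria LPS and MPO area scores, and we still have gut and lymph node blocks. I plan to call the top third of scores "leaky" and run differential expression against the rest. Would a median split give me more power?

Best answer: Either split risks giving you a signature of species. Healthy green monkeys stain more heavily for both markers than healthy rhesus, sometimes matching chronically infected rhesus, while their barrier remains intact. You would label them leaky.

Subtract each species' uninfected mean from its scores and judge the remainder against normal variation. Reserve "leaky" for animals with a clear increase, epithelial gaps on claudin-3 staining, and LPS in a distant node such as the axillary. Then test expression within species. You may have no leaky green monkeys at all.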